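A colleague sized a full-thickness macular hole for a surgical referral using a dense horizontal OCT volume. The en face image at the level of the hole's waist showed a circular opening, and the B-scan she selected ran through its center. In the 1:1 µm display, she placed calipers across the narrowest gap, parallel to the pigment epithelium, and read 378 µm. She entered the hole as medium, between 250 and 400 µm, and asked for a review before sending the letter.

Her entry is right. A horizontal reading 22 µm below a cutoff would often deserve a second look, because the minimum linear diameter is the narrowest gap in the hole's widest meridian. When a hole is oval, that meridian usually lies away from horizontal, so a horizontal scan reads low. Widely spaced lines can also miss the center. Either loss can be enough to put a large hole in the medium group.

Here, however, the opening is circular at the very depth being measured. Every meridian through a circle gives the same width, and her section passes through the center, so there is no longer axis for it to have missed. Her display scale and caliper placement are also appropriate.

Adding an allowance for scan direction would overstate this hole and could push it into the wrong group, and the patient does not need another scan to size it. The letter can go as planned, reporting a medium hole of 378 µm measured on a dense horizontal volume.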